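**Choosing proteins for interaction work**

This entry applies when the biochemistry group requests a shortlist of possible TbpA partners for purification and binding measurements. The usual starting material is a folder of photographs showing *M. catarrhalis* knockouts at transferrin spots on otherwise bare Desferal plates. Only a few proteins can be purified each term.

1. Check that a *tbpA* deletion failed in each run before ranking anything. Cells can bypass the receptor even on lawn-free plates, so true partners could be discarded.
2. If that control grew or was omitted, titrate 10–50 µg/ml Desferal. Retain doses that stop it while wild type flourishes, because growth there requires the receptor.
3. Rescore candidates at the mildest and harshest retained doses, since harsh conditions also stop mutants lacking accessory genes such as *copB*.
4. Prioritize candidates that fail at both, and complement them to confirm that the deleted gene is responsible.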